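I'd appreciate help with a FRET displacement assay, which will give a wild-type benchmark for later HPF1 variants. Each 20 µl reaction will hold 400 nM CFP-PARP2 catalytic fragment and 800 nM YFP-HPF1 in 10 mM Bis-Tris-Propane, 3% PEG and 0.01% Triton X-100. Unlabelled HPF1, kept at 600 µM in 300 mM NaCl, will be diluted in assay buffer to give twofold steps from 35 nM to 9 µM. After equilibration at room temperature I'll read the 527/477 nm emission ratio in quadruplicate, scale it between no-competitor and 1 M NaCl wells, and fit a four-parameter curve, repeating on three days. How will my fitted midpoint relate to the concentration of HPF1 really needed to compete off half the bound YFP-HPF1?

Following the competitor from its stock, the first thing it brings along is salt, which could itself weaken this interaction. However, reaching 9 µM from 600 µM is a 67-fold dilution, leaving 4.5 mM NaCl at the top and only 0.5 to 1 mM at 1 to 2 µM competitor. Substantial disruption would probably need tens of millimolar, so the midpoint should barely move.

In the well, some competitor binds PARP2 and displaced YFP-HPF1 joins the free pool. That depletion matters when calculating a Kd, but it is already part of the quantity you want, the total HPF1 needed for half displacement.

At the reader, the ratio is slightly nonlinear with occupancy because donor emission recovers as acceptor emission falls. A twofold error would need about half the total donor signal to be quenched initially. A more plausible 10 to 20% quenching would lower the midpoint by roughly that percentage.

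Your fitted midpoint should therefore be a good estimate of the concentration really needed to displace half the bound YFP-HPF1, probably around one to a few micromolar if the tag is neutral. Report it as an IC50 under these conditions, and it will serve as your wild-type benchmark.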